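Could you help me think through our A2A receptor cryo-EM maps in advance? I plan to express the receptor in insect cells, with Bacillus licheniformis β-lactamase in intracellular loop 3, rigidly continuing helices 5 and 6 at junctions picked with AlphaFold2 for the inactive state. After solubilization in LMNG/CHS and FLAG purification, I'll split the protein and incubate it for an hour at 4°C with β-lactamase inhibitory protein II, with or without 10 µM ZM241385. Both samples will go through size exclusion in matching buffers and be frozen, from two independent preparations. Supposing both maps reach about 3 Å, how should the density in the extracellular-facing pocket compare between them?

My first question is whether ZM241385 will still be bound at freezing. Its affinity is in the low nanomolar range, and a fusion that holds helices 5 and 6 in the inactive arrangement should suit it. At 10 µM, affinity would have to fall several hundredfold to reduce occupancy much. Concentrated receptor could outnumber the ligand, and some could dissociate on the column, but I take matching buffers to mean that the treated sample keeps ZM241385 throughout size exclusion, which would cover both problems.

Next I wonder whether the untreated pocket will really be empty. Adenosine from the insect cells could bind, but it would have to stay in a substantial fraction of receptors through washing, FLAG purification and size exclusion. It binds the inactive, uncoupled receptor fairly weakly and exchanges quickly, so I expect it to be lost. CHS or detergent might contribute weak density, but would be unlikely to reproduce the antagonist's shape and contacts.

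I also consider that alignment could be dominated by the β-lactamase and its inhibitor, leaving the distant pocket less well resolved than 3 Å. Rigid junctions should limit this, and I would compare locally refined maps at matched resolution, using nearby side chains as a guide.

I expect clear, elongated ZM241385 density only in the treated maps, with its bicyclic core stacked against Phe168, hydrogen bonded to Asn253, and its furan pointing deeper into the pocket. The outward-facing hydroxyphenyl tail may be weaker. The untreated maps should show a largely empty pocket, perhaps with scattered solvent-like features and less ordered extracellular loops, in both preparations.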